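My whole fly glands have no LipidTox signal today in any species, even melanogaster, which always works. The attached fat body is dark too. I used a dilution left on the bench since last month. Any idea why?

The old dilution is almost certainly the problem. Fat body is packed with neutral lipid, so if it is dark too, the staining or imaging has failed. Over a month on the bench, dilute LipidTox can bleach, precipitate and stick to the tube.

Make a fresh dilution from the stock just before use, at your usual strength (typically 1:200 to 1:1,000 in PBS). Thaw and mix the stock fully, then stain a few melanogaster glands with fat body attached for 30 to 60 minutes in the dark.

If those are also blank, check these in order:

- The imaging settings may have changed. Confirm that the laser and emission window match your LipidTox colour, using any slide that fluoresces in that channel.
- The lipid may have been extracted. Use methanol-free formaldehyde, avoid alcohols and Triton, and mount in PBS for the test. Round, refractile fat body droplets in brightfield suggest the lipid is still there.
- The stock may have deteriorated. Try another vial, or use BODIPY 493/503 or Nile Red at about 1 µg/mL.

Keep today's glands. If they are fixed and have stayed wet, you can probably rinse and restain them without dissecting again. Store the stock in small, dark aliquots at −20 °C and discard leftover dilutions.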